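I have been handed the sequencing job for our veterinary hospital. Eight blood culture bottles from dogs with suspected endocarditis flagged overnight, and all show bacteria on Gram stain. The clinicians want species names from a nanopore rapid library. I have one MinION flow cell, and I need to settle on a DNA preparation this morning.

A bottle flags because microbes have multiplied in it, so its DNA is usually mostly microbial already. Stripping out dog cells would buy me only about 1.6 times the useful data, and could leave impurities that kill my pores.

I will put untreated broth straight into the BiOstic Bacteremia kit, which removes inhibitors. Any extract with A260/230 below 2.2 gets a 1.8× AMPure XP cleanup and stays out if still impure. I will discard canine reads by alignment. My estimate comes from human cultures, so I will check the host fraction.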